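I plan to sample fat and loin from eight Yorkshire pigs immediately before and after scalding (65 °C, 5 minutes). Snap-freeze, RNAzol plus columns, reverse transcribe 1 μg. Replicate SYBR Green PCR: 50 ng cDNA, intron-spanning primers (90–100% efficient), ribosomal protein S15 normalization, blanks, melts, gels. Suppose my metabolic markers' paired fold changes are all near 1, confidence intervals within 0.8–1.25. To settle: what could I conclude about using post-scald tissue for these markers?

Our signal reflects amplifiable target cDNA relative to S15, so let's ask what could hold that ratio at 1 if scalding really disturbed the markers. A constant background from genomic DNA or primer dimers could, but it would need to supply much of the fluorescence. Intron-spanning primers, with clean blanks, melts and gels, make that unlikely.

Could S15 move and conceal a change? It would have to move in the same direction, by nearly the same amount, as every marker in both tissues. Coordinated regulation like that within minutes is implausible, especially since heat penetrates only roughly several millimetres in that time and the loin barely warms. Uniform degradation could cancel in the ratio, but that is normalization doing its job. With equal RNA input, we can also look for it in the raw S15 Cq values. If the markers were selectively damaged or induced, we would see paired ratios departing from 1, and we don't.

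We can conclude that post-scald fat and loin are suitable for measuring these markers relative to S15, with any average shift lying within about 20% down to 25% up. That applies to the sampling depths and scalding conditions tested, and to these particular transcripts.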